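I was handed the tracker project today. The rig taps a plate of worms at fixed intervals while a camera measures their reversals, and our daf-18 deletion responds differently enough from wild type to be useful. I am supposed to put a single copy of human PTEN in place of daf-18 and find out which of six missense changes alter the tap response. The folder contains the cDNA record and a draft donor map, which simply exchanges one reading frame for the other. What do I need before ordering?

Above all, I need a reference strain that rescues, and this draft may not give me one. PTEN flanked by daf-18's own promoter and 3′ UTR can make full-length message while leaving tap responses mutant. All six variants would then look dead, however precise the camera.

I will redraw the donor so that the native promoter drives GFP::T2A and in-frame PTEN with a stop codon, followed by the unc-54 3′ UTR and the loxP-flanked neomycin resistance and pharyngeal GFP cassette. I must resist excising that cassette. The arrangement known to work includes it, and I don't know which feature matters. Higher protein output is just my best guess at the mechanism.

My guide should cut just past the start codon, with arms of about 500 bp on either side of the worm reading frame. A donor lacking PTEN will provide my null.

I will first track reference, null and wild type together, counting each plate once. When the reference separates clearly from the null, I will build the six variants and inactive G129E identically and judge them against that reference.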